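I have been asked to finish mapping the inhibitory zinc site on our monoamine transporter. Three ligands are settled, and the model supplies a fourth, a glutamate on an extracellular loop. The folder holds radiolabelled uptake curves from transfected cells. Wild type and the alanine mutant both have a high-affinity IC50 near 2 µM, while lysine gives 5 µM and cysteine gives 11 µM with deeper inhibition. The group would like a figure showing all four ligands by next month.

Alanine is the result I must explain first. I can remove the carboxylate and zinc works just as well. Some sites survive losing a ligand, but the loop may simply be modelled wrongly. I can't let the other mutants outvote this, because lysine can act at a distance and cysteine can make a new contact.

So I need rival candidates. I'll list nearby water-accessible aspartates, glutamates and histidines in each conformation, mutate them, and measure their distances to the metal in any zinc-bound structure. Simulations must start without imposed zinc bonds, and even a stable pose won't prove coordination.

After checking surface expression and uptake, I'll titrate from submicromolar to millimolar zinc beside wild type and a mutant missing an essential ligand. I'll compare one- and two-component fits and record both potency and the fraction inhibited, since cysteine changes both.

Labs have had mixed results with such sites, so these checks must decide our case. For now my legend will read, "This side chain is unnecessary for inhibition, and its predicted contact is in doubt."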